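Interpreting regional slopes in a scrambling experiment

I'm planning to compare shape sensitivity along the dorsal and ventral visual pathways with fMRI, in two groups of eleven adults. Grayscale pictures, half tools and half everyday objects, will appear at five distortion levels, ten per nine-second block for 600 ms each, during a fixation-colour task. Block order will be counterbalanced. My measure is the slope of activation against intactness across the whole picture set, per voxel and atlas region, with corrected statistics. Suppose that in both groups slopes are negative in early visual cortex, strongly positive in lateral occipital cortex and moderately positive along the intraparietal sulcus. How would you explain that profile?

Consider what each neuron receives during a nine-second block. A cell in early visual cortex sees only a small patch of each 600 ms picture. Scrambling typically adds local edges and spreads contrast across more of the field, so more such cells are driven as intactness falls. A lateral occipital cell pools over a larger area and prefers coherent contours and arrangements of parts, which scrambling destroys. Both adapt somewhat during a block, but changing pictures renew the drive, and counterbalancing spreads carryover across levels.

A parietal cell may additionally respond when a recognizable tool suggests a grasp. Since half the pictures are tools, this could raise the pooled slope. To create the whole dorsal profile, however, everyday objects would have to contribute almost nothing along the sulcus. That is unlikely, because posterior intraparietal cortex responds to the structure of non-tools and even unfamiliar shapes, while tool preference is more prominent anteriorly and on the left. Grasp associations may enlarge slopes there, and fitting the categories separately, if they occupy separate blocks, would show by how much.

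The observer might also attend more to intact pictures. The fixation-colour task holds gaze and task demands roughly constant, so this is likely to modulate the slopes modestly. A general rise in arousal would not produce opposite signs in early and higher cortex.

The likeliest explanation is a progression from local feature coding to sensitivity to object structure in both pathways. Negative early slopes reflect the extra local stimulation in scrambled images, strong lateral occipital slopes reflect a preference for coherent shape, and moderate intraparietal slopes indicate real dorsal shape sensitivity, plausibly serving spatial analysis and action. Because scrambling removes recognizability along with form, shape sensitivity here means a preference for intact object structure, with a possible added contribution from tool associations anteriorly.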